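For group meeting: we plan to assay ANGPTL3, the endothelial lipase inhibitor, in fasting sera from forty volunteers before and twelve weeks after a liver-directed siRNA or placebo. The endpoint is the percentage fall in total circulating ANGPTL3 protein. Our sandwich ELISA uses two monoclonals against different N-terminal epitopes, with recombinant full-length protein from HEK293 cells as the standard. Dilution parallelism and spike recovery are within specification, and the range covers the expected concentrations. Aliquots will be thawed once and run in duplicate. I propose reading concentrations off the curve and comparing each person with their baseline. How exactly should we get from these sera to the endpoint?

A validated sandwich ELISA should track the fall in ANGPTL3, since an siRNA reduces hepatic synthesis and, unlike a therapeutic antibody, does not compete with the assay reagents for the protein.

The likeliest way for the reading to diverge from total protein would be a shift between molecular forms. ANGPTL3 is cleaved between its N-terminal coiled-coil region and its C-terminal fibrinogen-like domain, so an antibody pair spanning that site would miss cleaved molecules. Here both epitopes are N-terminal, so intact protein and the N-terminal fragment should both be detected. Free C-terminal fragments are missed, but counting them would count cleaved molecules twice.

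ANGPTL8 binding could conceivably mask an N-terminal epitope. However, ANGPTL8 is low during fasting, most ANGPTL3 circulates outside that complex, and both visits are fasting. Differences in glycosylation or oligomerisation between standard and native protein could affect absolute values, but a constant proportional bias cancels within each person. Acceptable parallelism and recovery argue against important matrix effects, the range covers the expected values, and a single thaw limits handling damage. None of these concerns is likely to distort the endpoint materially, so the plan can proceed as proposed.

Run each person's baseline and week twelve sera in duplicate on the same plate, with treatment groups mixed across plates. Fit the standards with a four-parameter logistic curve, interpolate the concentrations, correct for dilution and average the duplicates. Each person's percentage fall is 100 × (1 − week twelve concentration / baseline concentration). For the treatment effect, compare log week twelve concentrations between arms, adjusting for log baseline. Back-transform the siRNA minus placebo difference to a ratio, and report 100 × (1 − ratio), with its confidence interval, as the placebo-adjusted percentage fall in circulating ANGPTL3.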